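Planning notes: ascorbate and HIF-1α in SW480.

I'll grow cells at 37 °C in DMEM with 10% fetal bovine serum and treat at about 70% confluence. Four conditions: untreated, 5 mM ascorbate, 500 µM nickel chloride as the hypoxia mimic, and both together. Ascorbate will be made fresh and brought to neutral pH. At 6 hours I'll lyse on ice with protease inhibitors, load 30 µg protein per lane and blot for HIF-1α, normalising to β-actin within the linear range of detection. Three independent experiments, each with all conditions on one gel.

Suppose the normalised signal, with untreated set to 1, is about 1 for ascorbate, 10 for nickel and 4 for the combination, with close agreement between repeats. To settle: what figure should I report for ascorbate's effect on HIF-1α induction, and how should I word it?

Two calculations are possible. The total signal falls from 10 with nickel to 4 with the combination, a 60% reduction. The increase above baseline falls from 9 to 3, a reduction of about 67%. Because ascorbate alone leaves the baseline unchanged, the second is a fair measure of its effect on induction, although it depends more on the faint untreated band.

One concern is how far nickel represents hypoxia. Nickel stabilises HIF-1α partly by depleting cellular ascorbate and compromising the iron-dependent prolyl hydroxylases. Added ascorbate can counter that directly, but cannot replace missing oxygen. The effect could therefore be much smaller in true hypoxia, so the claim should name nickel. Simple sequestration of nickel is less persuasive, since ascorbate binds it weakly compared with amino acids and albumin already in the medium.

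Another concern is that 5 mM ascorbate generates hydrogen peroxide in DMEM, particularly without pyruvate to remove it. Injured cells could make less HIF-1α while retaining actin. The unchanged signal with ascorbate alone is only modest reassurance, because a faint basal band is insensitive to decreases. Peroxide could contribute appreciably at this dose, but it would change the explanation for the decrease rather than its measured size. A six-hour viability check and a catalase condition would be needed before attributing the effect to restored hydroxylase activity.

The figure to report is about a two-thirds reduction in nickel-induced accumulation, calculated within each experiment and given with its spread. Suitable wording is: “In SW480 cells, co-treatment with 5 mM ascorbate for 6 hours reduced HIF-1α accumulation induced by 500 µM NiCl₂ from approximately 10-fold to 4-fold over untreated cells, a 67% reduction in the increase above baseline (60% lower total signal; three independent experiments). Ascorbate alone had no detectable effect.”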